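How much of what I measure is decided by the wait beforehand? I've been reading about carboxylase assays in hot cell extract. The enzyme's product can be hydrolysed almost as fast as it forms, leaving an acid that the usual detector cannot see. A working enzyme then looks weak or absent.

Mouse blood misleads even on ice. Within a couple of hours, some tubes lose most of their plasma arginine and gain ornithine, probably because arginase keeps working. In both cases, the thing sought becomes something else before it is recorded.

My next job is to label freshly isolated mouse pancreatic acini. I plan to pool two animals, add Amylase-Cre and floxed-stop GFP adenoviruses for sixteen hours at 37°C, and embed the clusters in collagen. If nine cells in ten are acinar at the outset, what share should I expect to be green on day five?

Those sixteen hours are another interval in which the target can turn into something undetectable. The amylase-expressing cell is my arginine, and the duct-like cell my ornithine, although this change involves gene regulation. If the promoter fades before enough Cre is made, I should expect well under nine in ten, and might wrongly blame the virus stocks.

The blood would make me doubt that cooling helps. Yet human acinar cells stay differentiated at 4°C and still accept adenovirus, so a cold night followed by rewarming labels nearly 30%, beating a warm night. For mouse cells, that is only a lead. I'll split one preparation between 4°C and 37°C overnight, with each virus at a multiplicity of 100, and include constitutive GFP wells to check delivery. Then I'll wash, culture everything at 37°C, and count green cells per nucleus after five days.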